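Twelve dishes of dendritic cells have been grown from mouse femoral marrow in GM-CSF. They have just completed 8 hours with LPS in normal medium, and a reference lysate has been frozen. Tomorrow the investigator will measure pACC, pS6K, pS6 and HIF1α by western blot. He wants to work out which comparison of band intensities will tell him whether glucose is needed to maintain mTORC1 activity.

Reduce glucose and leave it unreplaced. This choice follows from how the bands arise.

1. Energy shortage activates AMPK, which phosphorylates ACC and inhibits mTORC1. It therefore strengthens pACC and weakens pS6K and pS6.
2. To a first approximation, ATP supply = glycolytic ATP + respiratory ATP.
3. With little sugar available, the first term shrinks and the second fails to cover the deficit, so AMPK responds.
4. With galactose substituted, the first term also shrinks, but nitric oxide production ceases and respiration makes up enough of the difference. AMPK remains off, so an unchanged pS6K band cannot establish glucose independence.
5. HIF1α needs both mTORC1 and a separate glucose input. It disappears either way and cannot distinguish the cases.

The informative comparison is thus pS6K in low glucose against pS6K in 10 mM glucose. Wash the dishes into 10, 2, 1 or 0 mM with dialysed serum, include 20 nM rapamycin as the inhibited baseline, and lyse about 20 hours later, checking viability.

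Step 4 has qualitative support from one culture system and may fail under hypoxia, so verify it with pACC.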